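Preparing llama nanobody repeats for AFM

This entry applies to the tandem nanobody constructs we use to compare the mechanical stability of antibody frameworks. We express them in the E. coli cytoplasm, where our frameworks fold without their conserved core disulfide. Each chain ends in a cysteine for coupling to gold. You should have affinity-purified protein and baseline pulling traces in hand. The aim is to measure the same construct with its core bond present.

1. Remove all reductants and chelators. EDTA in particular would sequester the catalyst.
2. Incubate overnight in 0.3% hydrogen peroxide supplemented with 1 mM CuCl₂. The copper matters most, because without it a pair enclosed in an Ig fold may still be largely unbonded days later.
3. Run that incubation at 4 °C and at room temperature in parallel, since reluctant domains may need the warmer condition.
4. Chill on ice and treat with 20 mM TCEP for 30–60 minutes. This makes the coupling cysteine reactive again, and deeply buried bonds withstand it. Skip this step if you need to preserve an exposed disulfide between loops.
5. Purify by size exclusion in 10 mM HEPES, pH 7.2, with 150 mM NaCl and 1 mM EDTA, to remove reagents and capture leftover metal.
6. Measure the proportion of unfolding steps that are shorter than baseline, allowing roughly 0.4 nm of contour length per trapped residue. This is necessary because the procedure is adapted from titin and may need adjusting.
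7. Confirm intact mass and absence of aggregates, as copper and peroxide together can harm side chains.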